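A marker is only known to be specific among the things against which it was tested. Elsewhere it may select others, whose properties are then attributed to the target.

In stem cell cultures, for instance, the surface proteins used to collect heart-lining cells are also displayed by vessel cells. The collected population therefore shows too much vessel gene activity and too little of the lining's own.

In environmental sequencing, short DNA reads assigned to the gene phnJ can suggest that a pathway is much more widespread than its other required genes allow. Reads from different proteins probably match by resemblance. This is a different mechanism with the same logical consequence.

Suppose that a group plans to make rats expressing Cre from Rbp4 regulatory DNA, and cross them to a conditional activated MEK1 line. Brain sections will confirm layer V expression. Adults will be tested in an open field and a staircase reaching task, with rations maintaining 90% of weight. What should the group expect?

The selector is being validated in one organ and used throughout an animal. Cells outside the survey can respond unseen, just as vessel cells pass unnoticed through the sort. The leading candidate here is liver, the main source of the Rbp4 protein. Any resulting sluggishness would inflate the apparent cortical effect.

In mice, Rbp4:Cre does recombine in liver. Activating MEK1 with it produces enlarged livers, and mild food restriction can be fatal. In rats this remains a suspicion, so first examine liver recombination and liver-to-body weight ratios at the testing age. Hold off on chronic rationing, and pilot the mouse alternative of a 2–4 hour fast before one daily 5-minute session, checking both health and willingness to reach. Regard any loss of open-field activity as possibly systemic until a brain-restricted manipulation reproduces it.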